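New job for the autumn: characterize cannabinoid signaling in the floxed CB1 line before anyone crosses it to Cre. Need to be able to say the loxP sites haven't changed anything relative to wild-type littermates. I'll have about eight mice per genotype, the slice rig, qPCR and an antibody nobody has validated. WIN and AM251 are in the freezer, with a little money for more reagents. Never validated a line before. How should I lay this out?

I'd make slice physiology the main evidence, support it with qPCR, and compare homozygous floxed mice with wild-type littermates from heterozygous crosses, sex-balanced and tested blind. First confirm that any neo cassette was removed, since it can alter expression. Use one hemisphere for slices and freeze dissected regions from the other.

Record where the Cre will eventually act, testing excitatory and inhibitory synapses separately if both matter. In CA1, measure DSI (DSE for excitatory inputs) with 1 and 5 s steps to 0 mV in three or four cells per mouse, plus paired-pulse ratio. In separate slices, apply about 0.1 and then 2 µM WIN for 15 to 20 minutes each, because saturation can hide receptor loss. Confirm block with 2 to 5 µM AM251 in a subset. Both drugs stick, so clean the lines with ethanol.

Even submaximal WIN can miss reduced CB1 function, probably because it needs few receptors. That varies between preparations, so check yours by comparing genotypes with 2-AG and, if you can get it, the partial agonist THC, stimulating at 0.1 Hz.

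For Cnr1 qPCR, use two stable reference genes, DNase and no-RT controls, since the coding sequence lies in one exon.

Only trust the antibody if its signal disappears in knockout tissue, which another lab may send you. Otherwise, spend what's left on a knockout-validated one, or on radioligand binding if you need receptor numbers.

Treat the mouse as your n, set an acceptable difference beforehand, and report confidence intervals. Eight per genotype reliably detects only about 1.5 standard deviations, so state how large a change you can exclude, and keep Cre-negative floxed littermates as controls later.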